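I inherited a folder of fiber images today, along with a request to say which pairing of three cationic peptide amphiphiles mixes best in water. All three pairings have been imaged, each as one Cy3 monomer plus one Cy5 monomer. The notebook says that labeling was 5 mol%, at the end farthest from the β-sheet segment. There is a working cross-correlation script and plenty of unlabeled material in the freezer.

I could have three means by tonight, but would I get the same ones with the colors the other way round? I can't assume so. Even such sparse, remote labels can shift the mean and reshape the distribution when they change places. Why is uncertain, and I have no rule for the size or sign, so I need to measure it.

That means six conjugates in total and six co-assemblies. I'll premix in hexafluoroisopropanol, dry, dissolve in dilute acid, and bring the pH up slowly until circular dichroism (CD) near 220 nm flattens. Stopping earlier would leave micelles to confuse the CD and exchange readings.

I'll have the script give zero-shift normalized cross-correlation per fiber, with six separate histograms. If a pair differs from its reversed version about as much as from other pairs, or the order changes, I won't rank from these. Extra fibers would only make a biased number more precise, and averaging the versions might not help. I can still look for self-sorting and long blocks.

The freezer stock should supply the real answer. I'll measure plateau CD over a range of ratios, holding total concentration steady, and take θmix − [xθA + (1 − x)θB], with x the mole fraction of A and θA and θB the pure signals. Anything beyond replicate error hints at mixing. Zero hints at segregation, but means little if the pure polymers look alike.

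Next I'll confirm that the masses are distinguishable and that fibers survive 100-fold dilution into D2O. Then I'll follow pure and equimolar samples by mass spectrometry from minutes to days, fitting each monomer's fully deuterated fraction to f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), where a is the fast portion. Mixed partners should converge. If two pairs stay distinct but share a fast monomer, the one that slows it more is probably less segregated.

I'll hand back a qualitative order where CD and exchange agree, with no claims about block length. The images count as support only if both versions concur with it.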